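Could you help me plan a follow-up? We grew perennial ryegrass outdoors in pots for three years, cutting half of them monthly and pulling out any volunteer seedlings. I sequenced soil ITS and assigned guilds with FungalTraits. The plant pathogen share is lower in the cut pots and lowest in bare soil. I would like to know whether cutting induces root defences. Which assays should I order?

Hold the assays. That guild includes pathogens of any plant, so one moss parasite could produce your effect. Moss survives weeding, and bare pots differ in shade and moisture, so absence there identifies no host.

Rank variants by their cut-versus-uncut difference in mean share, look up the leaders' hosts, and refit without them, reporting both effects. If the effect depends on another plant's parasite, it gives no clear evidence about ryegrass. If ryegrass pathogens carry it, test defences. Evidence for the moss explanation is thin, so check by sequencing moss and ryegrass separately.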